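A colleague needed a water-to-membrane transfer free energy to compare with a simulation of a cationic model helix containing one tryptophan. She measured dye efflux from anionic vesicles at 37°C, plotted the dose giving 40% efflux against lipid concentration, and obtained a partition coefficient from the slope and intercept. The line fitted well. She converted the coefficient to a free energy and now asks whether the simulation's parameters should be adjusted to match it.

The parameters should wait, because her coefficient is only apparent. Efflux can yield values severalfold above tryptophan measurements despite excellent linearity. Since ΔG° = −RT ln K, a fivefold excess would make transfer look about 4 kJ/mol too favorable. Support for such a bias is thin, so she should test for it and apply no standard offset.

She needs dye-free mixtures across her original concentrations, incubated identically. She should excite stirred samples at 280 nm and subtract vesicle backgrounds from the full spectra. After fitting a peptide-only standard with a log-normal band, she should fit each mixture with that shape, scaled in amplitude, plus an unconstrained second log-normal band. The scale factor times the standard's concentration is free peptide, F. Then K = (P − F)W/(LF), with P total peptide, L lipid and W 55.3 M.

The second band must be blue-shifted, F must lie between zero and P, and dynamic light scattering should exclude aggregation. Because K can change non-monotonically with peptide and lipid, she should quote each free energy with its conditions and compare at the simulated membrane loading.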